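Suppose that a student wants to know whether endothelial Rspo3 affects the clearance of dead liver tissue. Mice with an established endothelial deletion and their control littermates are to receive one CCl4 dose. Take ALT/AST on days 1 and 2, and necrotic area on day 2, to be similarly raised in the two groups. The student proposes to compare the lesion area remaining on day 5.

The proposed comparison is sound. Late lesion size misleads when a mutation changes the starting damage, as happens when endothelial Wls is lost before a single CCl4 dose and no detectable injury develops. Here, enzymes and necrosis already show that both genotypes begin with comparable lesions, as expected for endothelial Rspo3 deletion.

Measure the remaining lesion as a percentage of section area on coded slides, average the fields within each mouse, and compare genotypes. Interpret a larger remaining area in the mutants as slower resolution of the injury.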